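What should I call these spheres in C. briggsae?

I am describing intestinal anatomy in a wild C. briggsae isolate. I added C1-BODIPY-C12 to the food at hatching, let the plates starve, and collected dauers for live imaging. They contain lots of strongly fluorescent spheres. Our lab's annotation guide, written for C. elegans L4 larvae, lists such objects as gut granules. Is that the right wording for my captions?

Your animals are dauers, and your guide describes L4 larvae. Even within C. elegans, that difference changes what this dye shows. Gut granules are brightest in late non-dauer larvae, yet the bright spheres of freshly formed daf-2 dauers are mainly lipid droplets. Copying the guide could put the wrong name on most of your signal.

The evidence for the dauer assignment is narrow, and you have changed both the species and the trigger, so test it. Obtain a line in your background that lacks gut granules, for example through loss of the glo-4 orthologue, and confirm that its autofluorescent, birefringent granules are missing. Feed both lines dye from hatching, starve them alike, and image dauers of equal age with the same settings.

An unchanged pattern means granules contribute little. Loss of the spheres means they were probably granules. Also stain fixed siblings with Oil Red O, since a matching pattern positively supports droplets. Until you have checked, caption them "C1-BODIPY-C12-labelled structures in starvation-induced dauers".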